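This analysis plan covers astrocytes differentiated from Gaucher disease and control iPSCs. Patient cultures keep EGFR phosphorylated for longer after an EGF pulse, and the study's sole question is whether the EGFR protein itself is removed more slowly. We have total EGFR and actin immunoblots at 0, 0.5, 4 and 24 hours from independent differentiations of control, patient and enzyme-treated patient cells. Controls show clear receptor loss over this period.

A second receptor with another entry route is needed when EGFR stands in for receptor degradation generally, because storage disorders can impair one cargo and spare another. Our question concerns EGFR itself, so the standard analysis applies.

We will calculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline). With each differentiation as a replicate, we will compare patient with control time courses, and treated with untreated ones. We will report the differences, with confidence intervals, as effects on EGFR removal in these astrocytes.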